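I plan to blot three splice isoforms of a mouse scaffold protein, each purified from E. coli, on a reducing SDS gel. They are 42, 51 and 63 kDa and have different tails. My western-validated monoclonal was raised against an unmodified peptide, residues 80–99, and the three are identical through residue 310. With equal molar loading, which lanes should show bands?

Best answer: All the variants here must be seen by one reagent, and that fails whenever its recognition site falls in a part that some lack. The fly Mmp1 antibody 14A3D2, for instance, is labelled against a common domain but misses isoform PJ, probably because it binds adjoining tail sequence included in its immunogen.

The useful comparison is therefore between each protein and the entire immunogen, and you have already supplied it. Your whole peptide lies within the identical region, so no tail can contribute to the epitope. Expect a band in every lane, near 42, 51 and 63 kDa respectively, and run the blot at the supplier's usual dilution.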